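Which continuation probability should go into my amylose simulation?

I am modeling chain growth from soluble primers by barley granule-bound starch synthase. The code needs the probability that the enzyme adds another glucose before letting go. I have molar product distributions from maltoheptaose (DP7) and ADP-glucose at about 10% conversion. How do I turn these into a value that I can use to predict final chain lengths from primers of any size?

Most people would subtract the Poisson expectation from the fraction of multiply extended products and apply the excess to every length. However, this enzyme works roughly three times faster on DP8 than on DP7. Rebinding alone extends about rx/2 of products again, where r is that ratio and x is conversion. For you, that approaches 15%, against Poisson's 5%.

Your simulation also needs length-dependent probabilities, because short chains look distributive and processivity appears around DP8.

Measure relative rates k for each length at the same subsaturating concentration. Collect time courses on DP3 and DP8, stopping before ADP-glucose is exhausted. Compare both, at matching glucose incorporation, with molar concentrations from dc(n)/dt = k(n−1)c(n−1) − k(n)c(n), varying the rates you could not measure.

Use zero continuation for lengths where that model suffices. For DP8, plot the fraction of products with two or more additions against conversion, and take the intercept as your estimate. Repeat with longer primers if possible. Expect about one half at most. The evidence for retention is indirect, and you should remeasure if your simulated conditions include amylopectin.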